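A mutant of the cancer protein EWS/FLI might be written off as inactive because it hardly switches on a reporter gene through an isolated DNA repeat. Given the natural promoter around that repeat, however, it can perform as well as the original. Nearby factors possibly make up for its weakness.

Antibodies to the malaria parasite can be undervalued too. Doses that do little to make white cells ingest beads carrying its coat protein can work well on living parasites, perhaps because the real coat is dense and repetitive. Both assays keep the target but discard its setting, and both read low.

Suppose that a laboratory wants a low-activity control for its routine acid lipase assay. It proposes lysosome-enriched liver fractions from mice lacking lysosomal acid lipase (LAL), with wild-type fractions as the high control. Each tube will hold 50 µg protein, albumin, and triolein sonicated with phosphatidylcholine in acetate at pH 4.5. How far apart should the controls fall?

Once again the target is present without its ordinary surroundings. Whatever help those surroundings give to binding or positioning is lost from the measurement. Triolein is the counterpart of the repeat or coat protein, and the artificial droplet that of the bare reporter or bead. The high control will thus read too low, and sound knockout material might be discarded as mislabelled.

The size of the error cannot be deduced by analogy. LAL needs negatively charged phospholipids, whereas other liver acid lipases do not, and with phosphatidylcholine alone the knockout can give roughly 100% of wild-type activity. That figure rests on limited evidence, and may partly reflect compensation or fraction composition. To separate the controls, use 300 µM triolein, 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar) and, optionally, 17 µM bis(monoacylglycero)phosphate. Check that the LAL inhibitor Lalistat 2, at 20 µM, lowers the high control while barely touching the low one. Retain the original emulsion for work on the other lipases.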